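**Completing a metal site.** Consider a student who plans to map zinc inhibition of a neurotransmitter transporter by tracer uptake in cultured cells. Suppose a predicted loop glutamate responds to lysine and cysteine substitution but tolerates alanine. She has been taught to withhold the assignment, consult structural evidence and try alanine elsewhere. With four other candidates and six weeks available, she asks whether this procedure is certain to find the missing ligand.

It is not certain. Some proteins bind zinc despite losing a usual ligand, so an alanine screen can miss a real contact, and a structure captures only one state. The screen is nevertheless the first thing to try, and it is useful whatever causes the lysine and cysteine effects.

Accepting the glutamate is the worse choice. At one alanine-tolerant loop position of the dopamine transporter, probably not a zinc contact, lysine and cysteine decrease potency severalfold in cultured cells. For other sites, assume that modest shifts could misdirect the search. Stability in simulation offers no confirmation.

Because outcomes differ among laboratories, she should check candidate distances in any zinc-bound experimental structure. About 2–2.5 Å supports contact, and a much greater separation favours nearer residues.

Lacking such support, she should keep the glutamate unassigned and make the four alanine mutants. After checking surface expression and basal activity, she should titrate 0–10 mM zinc chloride beside wild type and a known-ligand mutant, and give her remaining weeks to any candidate whose high-affinity component weakens or disappears.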